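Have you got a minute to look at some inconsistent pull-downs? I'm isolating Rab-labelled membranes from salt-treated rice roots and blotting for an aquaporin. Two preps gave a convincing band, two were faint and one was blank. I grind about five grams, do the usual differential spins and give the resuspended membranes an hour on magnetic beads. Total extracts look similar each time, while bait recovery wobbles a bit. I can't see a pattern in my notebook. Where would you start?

I'd start by rerunning any leftover eluates on one gel and comparing aquaporin relative to Rab. A steady ratio implicates capture, while a changing one suggests sample handling or biology. My suspects, in order, are these.

1. The membranes reaching the beads vary. Total extracts won't reveal losses during spins or resuspension, so blot each pellet and the actual bead input. If you discard a pellet at around 30,000 g, larger cargo-bearing endosomes may go with it, even when the final pellet contains both proteins. That may not hold in rice roots, so capture from both pellets and compare eluates. Standardise grinding time and buffer volume, and try capturing directly from a 10,000 g supernatant.

2. The salt response varies. Aquaporins can relocate quickly without changing in total abundance. Fix the treatment duration, time of day and root zone, and keep salt in any harvest rinse.

3. The aquaporin aggregates during elution. Use SDS buffer with fresh 100 mM DTT at 37 °C for 30 minutes, and check your old blots for dimers or signal near the wells.

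4. Capture is marginal. If faint cargo tracks low bait, double the beads and match the membrane protein input.

Then split one batch of treated roots into three independent preps. Disagreement points to the procedure, whereas agreement points to the plants or other differences between days. Include control beads, because the two strong bands could be sticky plasma membrane, which an H+-ATPase blot would help reveal. If capture remains erratic, compare treated and untreated membranes on sucrose gradients.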